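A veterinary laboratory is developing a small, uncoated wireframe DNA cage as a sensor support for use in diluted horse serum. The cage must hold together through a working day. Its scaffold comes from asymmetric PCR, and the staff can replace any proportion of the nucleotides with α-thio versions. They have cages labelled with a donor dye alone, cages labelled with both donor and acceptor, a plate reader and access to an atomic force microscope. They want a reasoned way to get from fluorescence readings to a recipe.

Begin with the signal. A nearby acceptor takes a fraction E of the donor's excitation. At matched concentrations, donor intensity therefore falls from I_D to I_DA = I_D(1 − E), giving E = 1 − I_DA/I_D.

Treat each cage as either whole or broken. Whole cages contribute E_initial, and broken ones contribute E_digested, measured after a final DNase treatment. With a fraction f intact, E = fE_initial + (1 − f)E_digested. Rearranging gives f = (E − E_digested)/(E_initial − E_digested), which describes integrity near the dyes.

Next consider what determines f. Phosphorothioate linkages hinder nucleases, which suggests adding as many as the polymerase accepts. However, they also hinder assembly, possibly by weakening base pairing, and misfolded cages degrade readily. Survival therefore rises and then falls. Folding is impaired around 35% substitution and poor at 50%, where PCR still gives useful product. The balance lies near 15–20%, which can roughly double ten-hour survival.

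The procedure follows from that trade-off.

1. Prepare scaffolds at 0, 10, 15, 20 and 35%, with 20% as the default. For a share p, use 200p µM α-thio-dNTP and 200(1 − p) µM normal dNTP for each base, so p = 0.2 requires 40 and 160 µM.
2. Amplify with a high-fidelity Taq blend, 1 µM excess primer, 20 nM limiting primer and 2 mM MgSO₄. Pool reactions and gel-purify.
3. Anneal 20 nM scaffold with 200 nM of each staple in TAE with 12 mM MgCl₂.
4. Inspect gels and images. Where unfolded scaffold exceeds that in the unmodified control, reduce p, as a larger staple excess is unlikely to repair it.
5. Measure f in one serum lot and select the well-folded preparation that survives best.

The suggested range rests on limited evidence and may shift with horse serum or this geometry, so the series is the deciding check.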